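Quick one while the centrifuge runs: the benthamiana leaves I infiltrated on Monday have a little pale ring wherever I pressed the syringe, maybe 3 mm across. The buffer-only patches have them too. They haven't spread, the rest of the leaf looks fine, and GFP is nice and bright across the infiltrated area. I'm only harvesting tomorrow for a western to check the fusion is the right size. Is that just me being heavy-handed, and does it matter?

Yes, those are just pressure marks, and they won't matter for your western. The rim of the syringe crushes a small circle of cells, which then dries and turns pale. Seeing the same rings with buffer alone, with no spread and bright GFP around them, tells you it isn't a reaction to the bacteria or your fusion.

Harvest tomorrow as planned, taking discs from the bright tissue between the rings and avoiding the midrib. Take a buffer-only sample too, as it makes a handy lane for spotting nonspecific bands.

Next time, support the leaf with a fingertip and press only hard enough to make a seal. A tiny needle nick on the underside lets the liquid in with much less force.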